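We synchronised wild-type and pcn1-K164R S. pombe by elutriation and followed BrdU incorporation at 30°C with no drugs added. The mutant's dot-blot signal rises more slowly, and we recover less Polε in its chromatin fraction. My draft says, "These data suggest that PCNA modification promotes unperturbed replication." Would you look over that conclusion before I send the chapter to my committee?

Replace it with "The pcn1-K164R allele impairs replication and is probably hypomorphic." Even "suggest" overreaches. Bulk progression is close to normal without the ubiquitin ligase Rad18, and bound Polε does not detectably fall without either Rad18 or the SUMO ligase Pli1. Both of your phenotypes therefore probably reflect a poorer PCNA protein, although single deletions cannot exclude redundant modifications.

Not every lab sees the same thing, so repeat your experiment with rad18Δ, pli1Δ and rad18Δ K164R added. Distinguish entry from progression. Ubiquitylation earns credit only where rad18Δ matches K164R and the double adds nothing.

Then make rad18Δ your main strain and sequence BrdU immunoprecipitates. Divide depth-normalised counts by unreplicated input in roughly 300 bp bins. Multiply by G, the dot-blot signal as a fraction of its final value, and divide by each bin's fully replicated enrichment. Fit cumulative normal curves against G, and compare strains at 0.25, 0.5 and 0.75.

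The delay should appear in late regions between origins. Support it by testing for less loaded PCNA in late S phase and more S1-sensitive gaps.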